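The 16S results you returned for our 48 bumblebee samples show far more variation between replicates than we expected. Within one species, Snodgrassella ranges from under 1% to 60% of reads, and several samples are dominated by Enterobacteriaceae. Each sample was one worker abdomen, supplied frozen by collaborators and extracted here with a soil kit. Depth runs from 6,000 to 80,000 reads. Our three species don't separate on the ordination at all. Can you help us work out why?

My best bet is real variation between workers. Bumblebee guts can shift from the usual Snodgrassella and Gilliamella community to one dominated by Enterobacteriaceae and other environmental bacteria, particularly in wild bees. That can swamp species differences, and your species may overlap anyway because they share core genera.

Next I'd suspect handling, since delayed freezing or thawing can let Enterobacteriaceae multiply, followed by uneven lysis of whole abdomens. Ask your collaborators for site, colony, collection date and whether each bee was alive until freezing, then colour the ordination by these and by extraction batch. Clustering by handling or batch suggests a technical cause. Running 16S qPCR on the extracts and blanks would also help distinguish overgrowth from loss of the core bacteria or a poor extraction.

Six thousand reads is usually ample for these simple communities. Remove chloroplast and mitochondrial reads, rarefy to a common depth and repeat the ordination. Test species by PERMANOVA, accounting for site or colony and checking dispersion. Then examine sequence variants within the core genera, where host differences are likelier, and report results with and without the dominated samples.

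If you collect again, freeze bees immediately and bead beat dissected guts, sampling all three species at each site. If 16S still shows no separation, shotgun sequencing can resolve strain differences that it misses.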